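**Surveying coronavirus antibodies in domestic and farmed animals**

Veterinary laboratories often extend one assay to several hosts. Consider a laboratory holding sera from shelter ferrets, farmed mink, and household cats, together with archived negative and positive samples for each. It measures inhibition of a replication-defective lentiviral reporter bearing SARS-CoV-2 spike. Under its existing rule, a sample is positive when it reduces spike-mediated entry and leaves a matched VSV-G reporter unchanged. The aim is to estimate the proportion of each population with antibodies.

This rule works only if serum from each species leaves the control alone. Ferret serum can neutralize VSV-G nonspecifically, even after receptor-destroying enzyme and an hour at 56°C. Truly positive ferrets could thus be excluded, distorting the comparison between populations. Establish the control for each species before screening.

1. Choose candidates by host. For ferrets, begin with RdPro, a modified envelope from the feline endogenous retrovirus RD114, and include VSV-G for comparison. For mink and cats, test both without presuming the outcome. For mice, either is reasonable, and VSV-G is more convenient.
2. Titrate several positive and negative sera per species, using pre-exposure bleeds where possible. Match the survey's cells, backbone, and serum treatment. Include the least diluted serum, where inhibition is most likely.
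3. Compute each reporter's infectivity separately as 100 × (signal with serum − background) / (signal without serum − background).
4. Accept an envelope whose values remain close to 100% without a dose response. Take the tolerance from variation among no-serum replicates.
5. Only then fix the rule for calling positives. Repeat the check whenever the serum source or treatment changes.

When VSV-G alone is inhibited among the controls, and negative sera spare the spike reporter, the spike titers can stand. Loss of both controls calls for an investigation of cytotoxicity or general inhibition. Inhibition of spike by supposedly negative sera suggests residual inhibitors or earlier exposure.

Never divide by an inhibited control, since losing half its signal doubles the apparent target infectivity. If there is no alternative envelope, normalize to no-serum wells and assess specificity with paired pre-exposure samples where they exist.

The evidence in ferrets is slight, and the mechanism, strength, and frequency of the effect are unknown. RdPro therefore needs local verification too. Nothing here establishes a problem with human sera or purified antibodies, and a VSV-G control already shown to be flat can stay.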